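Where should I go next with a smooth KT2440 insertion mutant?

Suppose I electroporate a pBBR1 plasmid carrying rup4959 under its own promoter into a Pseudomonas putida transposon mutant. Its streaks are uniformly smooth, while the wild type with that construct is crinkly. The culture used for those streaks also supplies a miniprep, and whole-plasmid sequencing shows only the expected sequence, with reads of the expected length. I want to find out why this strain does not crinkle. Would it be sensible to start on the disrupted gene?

Best answer: Yes, go ahead with the host genetics.

The time to hesitate is when a smooth clone contains a plasmid that nobody has examined since delivery. Some pBBR1 constructs with rup4959 have reportedly been recovered from P. putida in rearranged form after electroporation, though not after conjugation. Because crinkling needs a working cyclase, such a clone calls for a plasmid check, followed by curing and fresh delivery by mating.

Your sequence, however, comes from the very culture being scored. It covers the promoter, gene and backbone, and it shows no second form. Sequencing only the input stock would have left the question open, and a digest could have missed a small change. Your evidence shows that these cells carry the intended construct, so the way it entered gives you no reason to rebuild the strain.

Follow the ordinary route from here.

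1. Freeze that culture, so that later work starts from the material you sequenced.

2. Amplify the transposon junction by arbitrary or inverse PCR, sequence it and align the flank to the KT2440 genome.

3. Look at the neighbouring genes. An insertion in an operon can affect downstream expression, which determines what you need to supply for rescue.

4. Introduce a wild-type copy of the candidate gene on a compatible vector or at the mini-Tn7 site, using a marker that the strain lacks. Make an empty-vector control too.

5. Streak both beside the wild type carrying rup4959 on selective LB agar, and compare them after 48 hours at 30°C.

6. Assign the phenotype to the gene if the added copy restores crinkling and the empty vector does not. If rescue fails or is unclear, leave the assignment open and examine downstream genes or a second mutation.

Keep the electroporated strain and order the junction primers.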